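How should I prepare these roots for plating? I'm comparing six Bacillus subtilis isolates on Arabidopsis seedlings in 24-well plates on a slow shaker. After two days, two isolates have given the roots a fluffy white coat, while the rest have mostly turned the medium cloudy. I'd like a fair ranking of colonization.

Most people would wash until the fluff disappears, but that coat may be the biofilm you want to measure. Stripping it can make strong colonizers look mediocre. Give every root just two slow dips, photographing spares before and after.

Alongside direct plating, put colonized, dipped seedlings beside sterile ones in fresh medium, shake gently for 48 hours, and count the bacteria on the new roots. If the rankings differ and your photos show major losses, trust spread more and read the direct counts as minimums.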